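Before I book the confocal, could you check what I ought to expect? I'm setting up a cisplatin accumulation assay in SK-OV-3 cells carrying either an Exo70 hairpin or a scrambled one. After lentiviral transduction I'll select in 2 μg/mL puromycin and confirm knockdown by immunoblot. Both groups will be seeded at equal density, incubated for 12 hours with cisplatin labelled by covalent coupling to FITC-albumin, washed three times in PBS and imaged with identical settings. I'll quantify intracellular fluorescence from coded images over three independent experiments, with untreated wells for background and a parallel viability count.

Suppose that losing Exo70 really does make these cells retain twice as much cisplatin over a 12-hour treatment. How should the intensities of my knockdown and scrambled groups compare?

The microscope reports where fluorescein is, so the prediction depends on whether the conjugate travels as cisplatin does. Cisplatin is about 300 Da, enters by diffusion and transporters, and leaves through pumps and vesicular export. Fluorescein alone could alter that behaviour, but this label also includes albumin, at about 66 kDa, over 200 times the drug's mass. The conjugate is effectively a platinated protein, taken up by endocytosis and then recycled or degraded in lysosomes. Any platinum released from it is invisible.

Exo70 is an exocyst subunit involved in exocytosis and recycling, so its loss could change albumin handling regardless of any effect on cisplatin. Reduced export might brighten the knockdown cells and appear to confirm the hypothesis, but FITC-albumin carrying no drug would probably do the same. Even a shared exit route would not preserve the twofold ratio, because entry and distribution differ so much. Fluorescein also dims severalfold at lysosomal pH, so a change in compartment alone could rival the effect sought.

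A true doubling of cisplatin retention therefore predicts no particular intensity ratio. The knockdown cells might well be brighter, but the comparison would reflect albumin trafficking. Before booking the confocal, treat both groups with unlabelled cisplatin for 12 hours, wash them cold and measure platinum by ICP-MS or atomic absorption, normalised to cell number or protein. That should show the twofold difference. If imaging is wanted, stain for cisplatin–DNA adducts after unlabelled treatment, bearing in mind that this reports only drug reaching DNA.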